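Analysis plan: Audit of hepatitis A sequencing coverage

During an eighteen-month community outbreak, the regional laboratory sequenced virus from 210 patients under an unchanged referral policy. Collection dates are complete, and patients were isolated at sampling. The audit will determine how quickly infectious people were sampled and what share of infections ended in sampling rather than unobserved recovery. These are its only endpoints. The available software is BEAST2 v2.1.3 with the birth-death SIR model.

We will fit the birth-death SIR model in BEAST2 and take the sampling and removal rates directly from its posterior. Both endpoints follow from these two rates, which it generally estimates well.

A different plan would be needed to estimate total population size N or per-pair transmission rate β. Those parameters trade off, and this version's default analysis tends to overshoot N by a factor of about five and undershoot β by a factor of about ten. Approximate Bayesian computation with a tree-shape kernel recovers them better. Neither appears in our endpoint formulas, however, and that method is less accurate for the rates we need, so we will not add it.

The work will proceed as follows.

1. We will retain one sequence per patient, align the sequences and confirm that divergence accumulates with collection date.
2. We will specify substitution and clock models and document every prior, using established knowledge of the infectious period to inform removal.
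3. We will run three independent chains, remove burn-in, and require agreement and effective sample sizes above 200.
4. From each draw, we will obtain the sampling rate ψ and the rate of removal without sampling γ, converting from the logged parameters where necessary. The share sampled is ψ/(ψ + γ).
5. We will report the median and 95% credible interval for ψ and for that share, then repeat the fit with wider priors to assess sensitivity.
6. We will apply the same pipeline to simulated 210-sequence outbreaks with known rates. The evidence on this model's performance is sparse and inconsistent across groups, so anyone reusing this plan should repeat that check.

The report will state that the model assumes homogeneous mixing, constant sampling, no onward transmission after sampling, and branching times that coincide with transmission.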